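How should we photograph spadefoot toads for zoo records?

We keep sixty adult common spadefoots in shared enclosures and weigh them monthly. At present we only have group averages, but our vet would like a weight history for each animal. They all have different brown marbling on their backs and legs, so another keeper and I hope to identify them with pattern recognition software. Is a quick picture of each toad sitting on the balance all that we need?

An amphibian photograph records highlights and shadows as well as pigment, and software can match any of them. Drying and shading still leave shadows from uneven skin, and sitting hides leg markings. Instead, rinse each toad and immerse it for a moment in shallow, clean, amphibian-safe water, which suppresses those lighting effects. Have your colleague gently bring the legs back by the ankles, short of full extension and identically each time, while you photograph from above. The evidence comes from frogs within a season, so first confirm that known toads match from month to month.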